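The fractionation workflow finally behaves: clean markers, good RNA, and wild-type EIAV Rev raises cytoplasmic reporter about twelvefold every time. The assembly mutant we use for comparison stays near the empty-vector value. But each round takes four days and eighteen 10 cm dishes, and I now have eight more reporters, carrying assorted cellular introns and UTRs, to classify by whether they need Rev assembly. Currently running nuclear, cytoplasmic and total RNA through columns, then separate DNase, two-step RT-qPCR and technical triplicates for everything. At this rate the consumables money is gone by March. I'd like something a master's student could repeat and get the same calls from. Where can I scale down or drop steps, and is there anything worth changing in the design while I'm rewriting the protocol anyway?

I would move to 12-well plates and classify the reporters using cytoplasmic RNA alone. A reproducible twelvefold effect should survive that easily. Give each reporter wild type, assembly mutant and empty vector, with one well per condition on three separate days. Including your original reporter and a short Rev-dependent control of a few hundred nucleotides makes 30 wells per round, which a student can lyse in manageable batches.

Keep your lysis chemistry and timing, scaling the transfection about fifteenfold down and using 100 to 150 µL of buffer. Freeze the nuclear pellets and a little whole lysate, extracting them only for ambiguous results or to confirm that an effect reflects export. Replace columns with a phenol reagent for liquid samples plus glycogen. Keep the DNase, since plasmid looks like unspliced RNA, then use one 10 µL reverse transcription and duplicate 10 µL qPCRs. Normalize to a cotransfected Rev-independent transcript, and run single wells for no-RT and a nuclear leakage marker such as NEAT1. Try this once on the original reporter before committing the rest.

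Before screening, check which mutant you have. L95D also disrupts nuclear localization, so it can make every reporter look assembly-dependent. If that is yours, add a C-terminal SV40 nuclear localization signal, which partly restores localization. Add a second, independent mutant, at least for responsive reporters. E109K localizes normally but is milder and can miss dependence. Blot for expression and nuclear access once, and treat the interpretation as provisional unless the mutants export the short control, which should tolerate poor assembly. Also check each new reporter by endpoint RT-PCR, because cellular introns and UTRs can introduce unexpected splicing. Dependence tends to rise with length, including retained introns, so compare similar lengths before attributing a call to a particular intron or UTR.

Write down the calling rules beforehand. For example, require at least threefold induction by wild type, and express each mutant's background-subtracted response as a fraction of wild type's. Call a reporter dependent if that fraction is under 25% of the same mutant's value on the short control, and independent if over 75%, in all three rounds. Anything between, or disagreement between mutants, gets full fractionation. Reporters that wild type fails to stimulate belong in a separate nonresponsive class, since they may already export without Rev. A spreadsheet that applies these rules to raw Cq values will keep the calls consistent between people.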